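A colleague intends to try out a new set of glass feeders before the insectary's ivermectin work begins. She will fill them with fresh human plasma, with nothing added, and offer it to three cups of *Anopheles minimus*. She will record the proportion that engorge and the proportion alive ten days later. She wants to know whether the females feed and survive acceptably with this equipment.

Her plan is sound. Plasma misleads when it carries ivermectin: around the LC50, it kills more *An. minimus* and fewer *An. dirus* than whole blood at the same concentration. That is why lethality assays call for fresh whole blood, and why the two species can never share a plasma correction.

These meals contain no drug, however, and she is measuring only engorgement and background survival. Both are similar on plasma and blood in this species. She should run the equipment check with plasma and take the two proportions at face value.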